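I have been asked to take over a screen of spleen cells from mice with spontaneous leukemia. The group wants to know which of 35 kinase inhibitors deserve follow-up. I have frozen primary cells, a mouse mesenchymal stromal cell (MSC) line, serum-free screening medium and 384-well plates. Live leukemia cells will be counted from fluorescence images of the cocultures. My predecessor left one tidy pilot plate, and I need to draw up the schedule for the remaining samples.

I am tempted to copy the pilot, but one good plate tells me little about the next vial. With patient material, leukemia cells arriving in fresh medium sometimes make the feeder layer peel away, and even aliquots of one sample behave differently. The cells end up in mixed heaps that the software cannot separate. If that happens with these mice, I could choose inhibitors on the strength of counting errors.

I will plan to deliver every sample in medium already conditioned by MSC, which means starting about six days before the thaw. That day I will seed spare dishes in growth medium. With three days to go and the dishes around 70% confluent, I will rinse them with PBS and put them in screening medium. With one day to go, I will seed washed MSC into the plates in 30 µL of fresh screening medium.

On thaw day, I will harvest the dish medium, pellet any floating MSC, and use the supernatant at once, undiluted, to resuspend the leukemia cells. Each well keeps its 30 µL and gently receives 15 µL, so a third of its medium is conditioned. My suspension density is the target number per well divided by 15 µL. Inhibitors go in 24 hours later in minimal volume, and imaging follows 72 hours after that.

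These volumes are untested, so I need to titrate both cell types for continuous stroma and separable nuclei. The benefit is also only thinly documented, with one feeder line, and I cannot assume it transfers to mice. I will split several samples between fresh and conditioned medium and see whether intact pairs agree as closely as repeats do.

Stroma-only wells will not warn me of trouble. I will examine cocultures before dosing and at readout, watch vehicle wells for low MSC counts and scatter, and rerun anything strongly detached.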